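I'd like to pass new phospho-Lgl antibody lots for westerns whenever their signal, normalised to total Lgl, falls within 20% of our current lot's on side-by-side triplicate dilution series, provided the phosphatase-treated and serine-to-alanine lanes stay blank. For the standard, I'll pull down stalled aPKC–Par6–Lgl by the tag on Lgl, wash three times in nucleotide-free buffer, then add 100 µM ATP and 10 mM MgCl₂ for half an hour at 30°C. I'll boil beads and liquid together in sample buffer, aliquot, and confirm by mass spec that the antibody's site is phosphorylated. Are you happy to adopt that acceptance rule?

The comparison is between two antibody lots reading aliquots of one boiled preparation, so I am looking for anything besides the lot that could change the signal between them.

The stalled complex first makes me wonder whether the kinase reaction will finish. Washing without nucleotide could lose some aPKC, and whatever remains may phosphorylate Lgl incompletely or unevenly across its serines. That would matter if the standard had to represent fully phosphorylated protein. Here both lots see the same occupancy, whatever it is, so it cancels in their ratio. The site only needs enough phosphate to give a measurable band. Mass spectrometry will establish that it is modified, and the dilution series will show whether the signal is usable.

Adding ATP could also release components from the complex, making the beads and supernatant differ. But the tag is on Lgl, and beads and liquid are boiled together, so no phosphorylated population is selectively discarded. Boiling also stops the reaction before aliquoting. Even a later batch of standard with different occupancy would be acceptable, because the lots are always compared side by side.

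A new lot might match the old signal partly by binding unphosphorylated Lgl, but the phosphatase lane would expose that. It might instead recognise phosphate elsewhere on the protein, which the serine-to-alanine lane tests. Lots could differ in their tolerance of neighbouring phosphates, and no single standard covers every such pattern. Still, Lgl modified by its own kinase is a relevant substrate, and that residual risk does not warrant a larger panel for routine westerns.

Loading and transfer will differ between lanes, which normalising to total Lgl addresses. Saturation could make unequal lots look alike, but it would appear as flattening in the dilution series. A 20% window is fairly tight for westerns, though triplicates over several dilutions make it a workable tolerance.

The uncertainties in making the standard fall equally on both lots, and the main ways a lot could fail are already tested. Yes, I am happy to adopt the rule as written.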